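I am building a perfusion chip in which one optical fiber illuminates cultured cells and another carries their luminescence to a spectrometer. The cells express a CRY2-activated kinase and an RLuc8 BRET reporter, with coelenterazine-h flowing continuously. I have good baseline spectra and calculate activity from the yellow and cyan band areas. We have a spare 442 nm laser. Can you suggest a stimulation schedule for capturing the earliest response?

RLuc8 supplied with coelenterazine-h can stay dimmed for up to two minutes after exposure near 440 nm. The cyan band shrinks disproportionately, so your laser could create a false early rise in yellow/cyan.

Couple a narrowband 490 nm source into the fiber and schedule one 100 ms pulse, starting at roughly 55 µW/cm² inside the chamber. That off-peak light can switch on CRY2 while leaving emission undisturbed. These values may need adjusting for a chip, so pulse CRY2-free reporter cells under the same substrate flow and require an unchanged ratio.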